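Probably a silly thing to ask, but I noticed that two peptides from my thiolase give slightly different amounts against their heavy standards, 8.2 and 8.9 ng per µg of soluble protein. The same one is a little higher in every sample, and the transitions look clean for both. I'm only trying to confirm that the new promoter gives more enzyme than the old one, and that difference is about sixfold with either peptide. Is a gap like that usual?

Yes, that's entirely usual. Your values differ by about 8%, and agreement within 20% or so is generally considered good for two peptides from one protein. A consistent offset usually reflects small differences in digestion efficiency or in the stated concentrations of the heavy standards. It cancels when you compare promoters using the same peptide, so your sixfold result stands and nothing needs rerunning.

Calculate the fold change for each peptide, then report their average with the variation across biological replicates. If you also want an absolute amount, quote the mean, about 8.6 ng per µg of soluble protein for that sample.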